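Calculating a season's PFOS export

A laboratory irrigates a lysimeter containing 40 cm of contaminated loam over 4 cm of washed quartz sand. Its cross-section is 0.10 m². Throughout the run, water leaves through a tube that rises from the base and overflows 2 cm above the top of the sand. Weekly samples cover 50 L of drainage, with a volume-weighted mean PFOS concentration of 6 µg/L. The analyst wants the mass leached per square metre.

A sand bed can conceal PFOS leaching when it drains, because air enters its pores and PFOS accumulates at the resulting air-water interfaces. The delay can then be roughly 65 mm of drainage per centimetre of sand, although that estimate is uncertain severalfold. Here, however, the overflow lies above the bed and keeps it submerged. The sand has essentially no such interfaces, and its grains sorb little. The ordinary leachate calculation is therefore appropriate, and it proceeds as follows.

1. Review the blanks, analytical recoveries and collection records. Confirm that every interval has both a volume and a concentration.
2. Multiply each concentration by its corresponding volume and add the products, so that M = ΣCᵢVᵢ. This is equivalent to multiplying the volume-weighted mean by the total volume. Here, 6 µg/L times 50 L gives 300 µg.
3. Divide the mass by the cross-sectional area. An export of 300 µg from 0.10 m² is 3,000 µg/m², or 3.0 mg/m².
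4. Express the drainage as a depth. One litre per square metre is one millimetre, so the run produced 500 mm.
5. Plot concentration and cumulative mass against drainage depth to see whether release is rising, steady or declining. With a porosity of about 0.4, the bed holds around 16 mm of water. This is only about 3% of the total drainage and adds little lag.
6. Complete the usual mass balance at dismantling by comparing the initial inventory with the PFOS collected and that remaining in the vessel's contents.

The analyst should report 3.0 mg of PFOS per square metre over 500 mm of drainage, together with the duration, irrigation schedule and outlet height. The result describes this soil above a shallow water table. No correction for interfacial storage in the sand is needed, and there is no reason to rebuild the apparatus.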